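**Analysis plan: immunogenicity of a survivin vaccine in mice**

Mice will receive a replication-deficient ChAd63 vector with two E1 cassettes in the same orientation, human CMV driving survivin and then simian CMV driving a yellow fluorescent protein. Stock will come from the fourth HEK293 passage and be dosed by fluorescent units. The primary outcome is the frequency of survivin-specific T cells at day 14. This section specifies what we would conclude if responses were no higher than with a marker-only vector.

A null result will count against the antigen only if the administered stock retains its gene. In this system, the gene between human and simian CMV can disappear almost entirely within three passages, probably by promoter recombination. Fluorescent units could therefore count vectors that encode no survivin.

Before immunisation, we will digest purified fourth-passage DNA alongside the parental plasmid to release survivin. A diminished fragment with additional bands will be classed as rearrangement. Because matching patterns can conceal minor loss, digital PCR will also give the retained fraction, calculated as the viral survivin/backbone ratio divided by the plasmid ratio.

If retention is close to one, a null result will be read as poor immunogenicity under this regimen. If loss is substantial, we will withdraw the stock and sequence the junction. A hybrid promoter will confirm promoter recombination, while other breakpoints will indicate that changing promoters may not help.

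CMV with human EF1α would be our first research option if linked genes were essential. They are not, so we will replace a failed stock with separate antigen and marker vectors at a titrated ratio.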